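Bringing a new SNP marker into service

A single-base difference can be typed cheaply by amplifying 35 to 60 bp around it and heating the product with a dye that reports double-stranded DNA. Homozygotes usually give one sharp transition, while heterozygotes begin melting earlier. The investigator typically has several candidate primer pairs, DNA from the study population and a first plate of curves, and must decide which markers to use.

Accepting every pair that amplifies cleanly risks recording heterozygotes as homozygotes. Primers occupy most of these products, so neighbouring variants usually fall beneath them. Even a 5' mismatch, which permits extension, can weaken annealing to one chromosome and shift the curve toward the homozygote of the other allele. Support for this 5' effect is slight, and not every mismatch will matter, so assess each assay individually.

1. Align sequences from the population and keep the full length of both primers clear of variants. Hold some markers in reserve.
2. Examine normalised and derivative curves from about two dozen diverse individuals. More than one heterozygote shape is the principal warning.
3. Repeat irregular samples, withholding their genotypes if the irregularity remains.
4. With external primers, sequence about 500 bp from an irregular heterozygote, a regular heterozygote and a homozygote.
5. Abandon assays with variable primer sites. Type indispensable markers by sequencing, or reposition the primer and start again.
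6. Confirm surviving assays in every new population by replication and by sequencing each curve group, including homozygotes, which can conceal total allele dropout.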